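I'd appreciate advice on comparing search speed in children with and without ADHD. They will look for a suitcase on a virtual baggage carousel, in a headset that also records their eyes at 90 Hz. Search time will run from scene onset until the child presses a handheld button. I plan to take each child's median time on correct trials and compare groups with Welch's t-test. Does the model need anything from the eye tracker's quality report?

No, your planned comparison is suitable. The quality report matters when the outcome is derived from gaze, as saccade duration and amplitude are. For those measures, even a small imbalance in lost samples can leave a group difference inconclusive after adjustment, so you would show results with and without percent invalid samples.

Your clock starts with the scene and stops with a button. Both timestamps are recorded even if the tracker loses the eyes for the whole trial, so gaze gaps cannot alter the measured time. And if tracking tends to be poorer in children who are more restless or distracted, putting it in the model could strip out a real difference in search speed.

Calculate the median correct-trial time for each child and inspect the two distributions as you normally would. Keep children whose button data are sound, however patchy their gaze recordings. Give error rates alongside the times so readers can judge any trade between speed and accuracy. Then run Welch's test and report the group difference with its confidence interval.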